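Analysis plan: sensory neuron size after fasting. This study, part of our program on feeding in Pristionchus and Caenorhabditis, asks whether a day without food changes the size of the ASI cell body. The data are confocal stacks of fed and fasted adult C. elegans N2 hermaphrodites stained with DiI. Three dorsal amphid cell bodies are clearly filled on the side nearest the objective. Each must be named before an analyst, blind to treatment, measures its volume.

Cells will be named by position from the standard atlas. Positional naming can fail when the atlas is carried to another species, because dye uptake can change between homologs while the pattern looks the same. The matching row in P. pacificus, for example, is most likely ADF, ASK, ADL. All animals in this dataset are C. elegans adults, for which the map was established, so no additional axon tracing is planned. We will label the cells ASK, ADL and ASI from anterior to posterior, outline the posterior one and compare volumes between treatments using one value per animal.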